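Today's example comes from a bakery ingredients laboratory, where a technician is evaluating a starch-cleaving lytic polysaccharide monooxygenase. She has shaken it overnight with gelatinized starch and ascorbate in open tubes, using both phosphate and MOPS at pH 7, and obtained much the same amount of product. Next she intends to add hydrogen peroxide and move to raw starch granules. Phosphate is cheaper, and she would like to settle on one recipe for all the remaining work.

What did those open tubes measure? They mostly measured slow peroxide generation, which can understate an enzyme's capacity a hundredfold. At that pace, even sluggish copper reduction keeps up.

Write down this condition: reduction is not limiting when k_red × [ascorbate] greatly exceeds v/n. Here k_red is the reduction rate constant, v is turnover rate per enzyme, and n is cleavages per reduction, typically about twenty. Adding peroxide raises v. Inaccessible granules can lower n, because peroxide reoxidizes idle enzyme. Now it could matter that phosphate cuts k_red about tenfold in some LPMOs. It can also shorten their working lives.

So she needs three comparisons between her buffers. For reduction, she follows fluorescence by anaerobic stopped flow and takes the slope of observed rate constant against ascorbate concentration. For initial rate, she records early peroxide consumption on granules. For lifetime, she lets the curves finish and adds fresh enzyme wherever peroxide remains. A restart indicates inactivation.

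Few enzymes have been examined, so only these measurements can tell her whether hers is sensitive.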